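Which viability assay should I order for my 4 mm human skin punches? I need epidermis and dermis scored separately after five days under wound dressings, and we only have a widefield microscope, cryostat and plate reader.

I'd order the reagents for lactate dehydrogenase (LDH) histochemistry on cryosections. Cells that were viable at freezing turn dark blue, so you can score epidermis and dermis separately in brightfield. It is well established for skin and burns, and avoids both poor dye penetration and dermal autofluorescence.

You need nitroblue tetrazolium (NBT), NAD, sodium lactate, Polypep, glycylglycine and an aqueous mountant. A typical mix is 5% Polypep in glycylglycine buffer with 60 mM lactate and 1.75 mg/mL NAD, adjusted to pH 8, with 3 mg/mL NBT added just before use.

Bisect each punch, freeze one half unfixed in OCT, and cut 8 to 10 µm sections perpendicular to the surface. Incubate at 37°C in the dark for about three to four hours, checking the timing on spare skin first. Rinse in warm water, then counterstain with aqueous eosin for morphology, or postfix and add DAPI to reveal LDH-negative cells.

Score the epidermis as the percentage of its length stained, and the dermis as positive cells per mm² at a set depth, keeping follicles and glands separate. Use three spaced sections per punch, ideally with three punches per condition from each of three donors. Score blind and exclude the outer 0.5 mm, which the punch damages. Include day-zero skin, undressed day-five skin and a heat-killed control. LDH can linger for up to about 36 hours after death, so injury in the last day or so can be missed.

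Fix the other half in formalin for H&E, adding TUNEL if you want independent evidence of death. If you have many dressings to screen, MTT on the plate reader is quicker: separate the layers with dispase, incubate each in 0.5 to 1 mg/mL MTT for about three hours, extract in isopropanol and read at 570 nm. You lose spatial information, though, and the dermal signal is weak. Silver, honey and antioxidant dressings can also interfere, so run killed tissue with each dressing as a blank.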